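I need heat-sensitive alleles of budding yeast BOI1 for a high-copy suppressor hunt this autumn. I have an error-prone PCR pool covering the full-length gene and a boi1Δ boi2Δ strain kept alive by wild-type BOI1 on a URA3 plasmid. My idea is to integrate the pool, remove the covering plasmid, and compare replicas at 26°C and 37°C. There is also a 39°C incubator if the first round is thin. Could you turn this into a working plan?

Above all, add a 35°C plate and let it decide which colonies you keep. Full-length boi1 mutants can fail at 35°C yet grow well at 37°C, so your comparison would discard them, and 39°C cannot be trusted to recover them. Heat may raise the membrane lipid PI(4,5)P2 enough to support a weakened pleckstrin homology (PH) domain, although that explanation is unproven.

1. Put the pool on a centromeric plasmid with a marker other than URA3. Such alleles have been recovered this way where integration failed, perhaps because plasmid expression is slightly higher.
2. Transform your double deletion and remove the covering plasmid on 5-FOA at 26°C.
3. Measure the temperature on each incubator shelf. Replica plate at 26°C, 35°C and 37°C, plus 33°C if you can, and score after two days.
4. Keep everything that grows at 26°C and fails on any warmer plate, even if it recovers on a hotter one. Expect thousands of colonies per hit.
5. Spot serial dilutions beside the parent at every temperature, and choose each allele's restrictive temperature from that profile.
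6. Confirm rescue by wild-type BOI1, sequence the allele, and rebuild it on the same kind of plasmid. Hits tend to recur at two aromatic PH residues, and randomizing those codons may give you a few more.
7. Repeat the profile after any change of construct. A substitution that permits growth at 37°C in the whole protein may fail there in the isolated domain.
8. Select suppressors at the verified temperature with an empty-vector control, since an incubator drifting upward can imitate suppression. Try high-copy CDC42 or CDC24 as a positive control. Rescue by MSS4 or RHO3 is partial and depends on the allele.

This recovery is documented in only one strain background, so let your own dilution plates settle how your strain behaves.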